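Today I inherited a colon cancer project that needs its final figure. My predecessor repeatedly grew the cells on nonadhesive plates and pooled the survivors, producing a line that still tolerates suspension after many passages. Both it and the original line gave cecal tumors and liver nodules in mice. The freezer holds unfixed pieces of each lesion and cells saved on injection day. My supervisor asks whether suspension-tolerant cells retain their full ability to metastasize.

Data like these come from two successive selections. The plates enrich for tolerant cells without necessarily removing the ordinary ones, and then the mouse favors whichever grow best in tissue. Parental-like survivors could therefore account for almost all the nodules, even though the culture still passes its suspension assay. Similar results in the two groups might simply mean that the same kind of cell grew in both.

So my figure needs to show composition. I will look for a DNA-content peak that separates the enriched population from the original, then sort and profile the peaks for an independent copy-number marker. With both markers, I can determine its fraction in the saved inoculum and in each cecal and liver sample, counting only human tumor cells. I will plot every lesion beside the starting fraction and assign metastasis to the populations actually present.

If the enriched cells have dwindled, that shows a disadvantage in this mixture and host. To learn whether they can metastasize alone, I would have to purify them, retest their tolerance and inject them separately.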